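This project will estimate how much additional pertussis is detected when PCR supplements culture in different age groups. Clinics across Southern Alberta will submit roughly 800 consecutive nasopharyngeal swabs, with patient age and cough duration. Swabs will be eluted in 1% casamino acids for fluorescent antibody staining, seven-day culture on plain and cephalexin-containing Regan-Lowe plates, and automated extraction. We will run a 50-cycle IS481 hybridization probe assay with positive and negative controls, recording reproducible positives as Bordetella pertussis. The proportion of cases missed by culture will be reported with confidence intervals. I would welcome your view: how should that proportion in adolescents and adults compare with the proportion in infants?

Let's put the two detection limits side by side. Culture needs living organisms that survive transport and grow among the normal flora. IS481 is present at roughly 50 to 250 copies per genome, so PCR can detect about one organism per reaction, alive or dead. Infants usually arrive early with heavy loads, comfortably above both limits. Adolescents and adults have partial immunity and often arrive after weeks of coughing, with loads that may be orders of magnitude lower. Culture yield falls sharply after about two weeks, while PCR remains useful for three or four, so many more older patients land between the limits.

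We should ask whether all those extra positives are pertussis. Bordetella holmesii also carries IS481, occurs mainly in older patients and is inhibited by cephalexin, so it could inflate the difference. Suppose, as a rough illustration, that culture misses 30% of infant cases and 75% of older cases. Among 100 older positives, we have 25 culture positives and 75 detected only by PCR. Erasing the difference would require about 64 of those 75 to be another species. B. holmesii is usually absent or a few percent of IS481 positives, although some outbreaks have had much more. Even removing 20 leaves culture missing 69%, and it also carries far fewer IS481 copies, making scant infections harder to detect.

Fifty cycles could also reveal trace contamination. A single target copy should appear by roughly cycle 40, so the later cycles add little real sensitivity. Reproducibility and clean negative controls make sporadic laboratory contamination an unlikely explanation for a large age difference.

We should expect culture to miss a substantially higher proportion in adolescents and adults, probably most of their cases, compared with a smaller share in infants. Stratifying by cough duration should narrow the gap. A species-specific assay on the extracts would refine the percentages, but is unlikely to change their order.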